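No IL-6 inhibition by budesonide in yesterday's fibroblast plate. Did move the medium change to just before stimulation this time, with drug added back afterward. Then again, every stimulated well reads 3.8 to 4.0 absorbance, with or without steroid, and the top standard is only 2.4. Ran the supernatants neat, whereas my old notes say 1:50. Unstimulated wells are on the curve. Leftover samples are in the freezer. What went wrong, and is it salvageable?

Your ELISA is saturated because the supernatants went in neat, so even strong inhibition could be hidden. It should be salvageable from the frozen samples.

1. Thaw them on ice, mix and spin briefly.
2. Rerun stimulated samples, with and without budesonide, at 1:50 and 1:200 in assay diluent, in duplicate with fresh standards. Keep unstimulated samples neat and aliquot the remainder.
3. Use readings within the curve and multiply by the dilution. The two dilutions should agree within about 20%. If both read high, try 1:1,000.

The medium change is only a suspect if on-scale readings still show no inhibition, since you added the drug back. In that case, compare both schedules side by side with fresh budesonide, using 100 nM dexamethasone as a positive control.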